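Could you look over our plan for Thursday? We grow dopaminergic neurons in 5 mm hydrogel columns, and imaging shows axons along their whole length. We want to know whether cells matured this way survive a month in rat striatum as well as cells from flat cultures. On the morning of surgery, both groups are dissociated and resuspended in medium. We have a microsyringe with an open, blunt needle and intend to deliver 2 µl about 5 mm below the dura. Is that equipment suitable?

Yes, your open needle will do. The tip needs a tear-away cover when it carries a soft, preorganised graft deep into the brain, because tissue entering the bore can squash that structure against the plunger. Your neurons are dissociated before loading, so they have no arrangement left to lose. Covering the needle would only enlarge the wound.

Count viable cells in both preparations and bring them to the same live concentration. This matters most for your comparison, since freeing neurons from a gel may harm them differently from lifting them off a dish. Keep the time between dissociation and injection similar, and alternate the groups through the day.

Mix gently just before each loading, exclude bubbles, and check that the needle flows. Open the dura, lower slowly to your coordinate, and inject the 2 µl over several minutes. Wait about five minutes to limit reflux before easing the needle out. Recheck viability in the leftover suspension. At one month, count surviving graft neurons blind to group and express them relative to the live cells injected.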